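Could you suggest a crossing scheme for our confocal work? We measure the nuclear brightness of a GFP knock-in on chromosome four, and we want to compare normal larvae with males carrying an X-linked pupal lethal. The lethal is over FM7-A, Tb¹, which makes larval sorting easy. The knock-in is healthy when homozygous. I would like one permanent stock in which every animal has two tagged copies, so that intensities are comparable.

Most people would intercross and keep the brightest flies, but that stock will never breed true. FM7-A is a translocation, with its essential X tip and rDNA attached to an unmarked fourth. Your only breeding males are balancer males, and they must keep that untagged chromosome to live. Tag dosage will therefore vary, and you cannot assume Mendelian proportions.

Move the lethal onto FM7c with a fluorescent label distinguishable from your signal. Then make the knock-in homozygous, confirming by PCR that the untagged allele is gone. This also eliminates the translocated fourth.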